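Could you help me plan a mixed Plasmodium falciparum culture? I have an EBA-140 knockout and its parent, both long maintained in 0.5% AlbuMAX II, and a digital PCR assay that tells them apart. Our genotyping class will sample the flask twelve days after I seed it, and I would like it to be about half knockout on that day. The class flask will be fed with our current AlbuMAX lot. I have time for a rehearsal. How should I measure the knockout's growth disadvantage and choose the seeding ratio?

Run an ordinary competition in your current AlbuMAX medium, and use its slope to set the ratio. A parallel human serum arm matters when someone wants to know what losing an invasion ligand costs more generally, because AlbuMAX can conceal a large disadvantage. Your prediction concerns a flask fed with the very lot you will rehearse in, so the cost in that medium is exactly the number you need.

1. Check the digital PCR against known mixtures of the two DNAs, and note the range over which it measures reliably.
2. Synchronize both lines. They already live in this medium, so they need no adaptation period.
3. Combine rings 1:1 in three 5 mL wells at 5% hematocrit and 1% parasitemia. Feed daily and dilute regularly to 1%, just as you will for the class.
4. Collect DNA on the day of mixing and after each of seven 48-hour cycles.
5. Convert each knockout fraction p to ln[p/(1−p)], omitting readings outside the reliable range. Fit a straight line against cycle number for each well. Reverse the sign of each slope and average them to get the cost s.
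6. Twelve days is six cycles, so seed the class flask at a knockout-to-parent ratio of exp(6s) to 1. The knockout's head start should then run out on the day of the class. If s is indistinguishable from zero, simply seed equal numbers.

Keep the gas, feeding schedule and red cell source as similar as you can between the rehearsal and the real flask. Take a sample when you seed it to confirm the starting ratio, and another on day six to see that it is on course. In the handout, describe s as the cost per cycle in this AlbuMAX medium.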